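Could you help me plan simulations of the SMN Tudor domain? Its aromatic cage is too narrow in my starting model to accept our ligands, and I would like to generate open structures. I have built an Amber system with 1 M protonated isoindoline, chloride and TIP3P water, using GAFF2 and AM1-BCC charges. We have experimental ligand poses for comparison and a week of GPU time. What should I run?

A positive charge does not ensure that an aromatic probe stays dissolved as separate molecules. With your force field, isoindoline cations can stack enough to spoil mixing, probably aided by chloride screening. Going straight to production risks starving the cage of free probes, so budget for a correction.

1. Run a short pilot unchanged. Measure cluster sizes and g(r) between aromatic ring centres. Persistent stacks with a strong 3.5–6 Å peak indicate aggregation. If the probes mix well, skip to step 6.

2. Anchor a dummy atom of zero charge at the centre of each probe's benzene ring.

3. Between dummies, apply U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], using Rmin = 12 Å and ε = 0.0001 kcal/mol. Amber expects Rmin/2, so type 6 Å. The penalty is about 53 kcal/mol at 4 Å and just 0.4 at 6 Å.

4. Use changeLJPair in ParmEd to zero the dummy's terms with every other atom type. Otherwise, the combining rules make it repel water and the very cage you want it to enter.

5. Repeat the pilot, requiring that the stacking peak is gone and g(r) plateaus near one. This matters because the evidence for the recipe is limited to short simulations.

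6. Run ten 20 ns replicas, discarding the first 10 ns of each, or more if mixing takes longer.

7. Run a separate set with pyrimidine or acetonitrile, uncorrected if it mixes. Different probes can reveal different conformations, while water alone may miss the open ones.

8. Cluster on the RMSD of the cage side chains. Closed states usually dominate, so examine small clusters by eye, pocket volume and cross-cage distance.

9. Dock your ligands into the candidates, aiming for less than 2 Å RMSD from the experimental poses.

Bear in mind that the added repulsion can stop two probes from occupying the cage together.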